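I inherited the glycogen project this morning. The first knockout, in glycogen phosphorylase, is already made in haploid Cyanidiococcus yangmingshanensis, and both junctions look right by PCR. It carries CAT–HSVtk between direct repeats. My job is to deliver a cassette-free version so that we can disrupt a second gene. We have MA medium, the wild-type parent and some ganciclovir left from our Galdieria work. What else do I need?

I need to order 5-fluoro-2′-deoxyuridine (5-FdU). Although ganciclovir works in Galdieria, it barely restrains CAT–HSVtk Cyanidiococcus, and my rare recombinants would be lost among dividing carriers. I'll use 10 µg/mL 5-FdU in liquid MA without chloramphenicol. By day 7, most carriers should be dead and wild type alive. That expectation rests on one background, so I'll run both strains treated and untreated. I must then keep the dead-looking flask, because marker-free cells take about 21 days to emerge. I'll accept clones once PCR shows excision and chloramphenicol sensitivity is back.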